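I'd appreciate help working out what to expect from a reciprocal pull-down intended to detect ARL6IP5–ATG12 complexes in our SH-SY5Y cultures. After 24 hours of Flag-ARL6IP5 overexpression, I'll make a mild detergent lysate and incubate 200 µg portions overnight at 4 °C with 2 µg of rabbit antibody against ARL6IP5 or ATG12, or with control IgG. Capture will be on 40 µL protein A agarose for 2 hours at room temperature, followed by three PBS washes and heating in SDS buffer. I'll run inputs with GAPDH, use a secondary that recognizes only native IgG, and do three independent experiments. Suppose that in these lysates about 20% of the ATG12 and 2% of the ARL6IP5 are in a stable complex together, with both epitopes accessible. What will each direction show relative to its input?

You should expect both directions to work, with about a tenfold difference in recovery relative to input. Anti-ARL6IP5 can bring down up to 20% of the ATG12, whereas anti-ATG12 can bring down up to 2% of the ARL6IP5. If you load each whole eluate beside a 5% input (10 µg), the partner bands would be at most about four times and 0.4 times their input bands, respectively. Incomplete capture and washing will lower both. Look for ATG12 mainly as the ATG12–ATG5 conjugate near 55 kDa, where your secondary avoids heavy-chain interference.

Could overexpression be forcing the association? That would matter for a claim about binding at endogenous levels, but you are asking about these overexpressing lysates, where the stated fractions already include any such effect. It cannot change the predicted recovery.

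The asymmetric pattern therefore holds. Expect a strong ATG12 band in the ARL6IP5 pull-down and a fainter ARL6IP5 band in the reverse direction, with little or none in the IgG lanes. Both reflect the same complex, measured against different total pools.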